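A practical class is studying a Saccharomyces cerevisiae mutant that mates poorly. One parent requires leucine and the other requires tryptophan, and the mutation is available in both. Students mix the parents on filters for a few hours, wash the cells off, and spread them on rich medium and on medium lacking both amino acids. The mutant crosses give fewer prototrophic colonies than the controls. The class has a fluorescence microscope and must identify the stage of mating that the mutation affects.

**1. Which measurement matters most, and how is it made?**

Score cell fusion directly, before any selective growth. Put a cytoplasmic fluorescent label in one parent, mate the cells until wild-type zygotes are plentiful, and examine about 100 joined pairs per cross. Record the fraction with fluorescence in both partners. Divide the mutant fraction by the wild-type fraction to obtain F.

The plates cannot supply this number. Nutritional selection, like selection with two drugs, reports fusion multiplied by outgrowth. Budding yeast normally fuses its nuclei promptly, and a zygote that fails to do so tends to bud off haploid cells that cannot grow on the selective medium. Having both markers in one cytoplasm does not ensure a colony.

**2. How should the accompanying crosses be set up and counted?**

First confirm the timing of nuclear fusion by labeling the parents' nuclei in different colors and looking for single nuclei bearing both in young zygotes. Then run crosses with zero, one and two mutant parents together, without assuming that a normal partner compensates.

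Choose plating volumes from a trial dilution series that includes heavier inocula. Three to four times more cells is a starting allowance for Cryptococcus deneoformans lacking KAR5, but budding yeast mutants may need considerably more.

For each cross, divide prototrophs by colonies on rich medium after correcting for dilution. Divide the mutant value by the wild-type value to obtain R.

**3. How do the two values locate the defect?**

A low F means that paired cells have trouble merging. A normal F with a low R suggests that they merge and then fail to establish colonies. Provided that pairs form equally often, R/F roughly estimates outgrowth relative to wild type.

This remains an inference. Students should check whether mutant zygotes accumulate unfused nuclei and, ideally, move individual zygotes onto selective agar to follow their growth. The gene could also have functions beyond nuclear fusion.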